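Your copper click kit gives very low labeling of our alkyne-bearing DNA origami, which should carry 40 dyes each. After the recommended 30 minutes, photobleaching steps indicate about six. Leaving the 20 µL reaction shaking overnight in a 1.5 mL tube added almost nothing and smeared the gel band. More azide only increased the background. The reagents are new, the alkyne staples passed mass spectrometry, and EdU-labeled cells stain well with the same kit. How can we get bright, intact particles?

The likeliest cause is oxygen. Shaking 20 µL under that much air exhausts the ascorbate, stopping the reaction while generating radicals that cut DNA. EDTA from your folding buffer may also be tying up copper.

Remove free staples and exchange into degassed, EDTA-free 50 mM HEPES, pH 7.5, with 12.5 mM MgCl2. Start with 10 to 20 nM origami, 50 µM dye azide (preferably a picolyl azide), 0.25 mM copper sulfate premixed with 1.25 mM THPTA, and 5 mM aminoguanidine. Add fresh sodium ascorbate last, to 5 mM. React for an hour without shaking, under argon or in a nearly full tube, then purify promptly into magnesium buffer.

Alongside, click a free alkyne staple under the old and new conditions, including their buffers, and compare shifts on denaturing PAGE. Improvement confirms a reaction problem, while a fully labeled staple beside dim origami suggests buried alkynes, which need longer, outward-facing linkers.

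Check the dye-to-origami ratio by absorbance too. Bleaching steps undercount as you approach 40 dyes, and closely packed dyes quench, so aim for about 5 nm spacing.

If labeling stays low, click the pooled staples first, purify them by HPLC, and then fold. This is the surest route to bright, intact particles because the scaffold never meets copper.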